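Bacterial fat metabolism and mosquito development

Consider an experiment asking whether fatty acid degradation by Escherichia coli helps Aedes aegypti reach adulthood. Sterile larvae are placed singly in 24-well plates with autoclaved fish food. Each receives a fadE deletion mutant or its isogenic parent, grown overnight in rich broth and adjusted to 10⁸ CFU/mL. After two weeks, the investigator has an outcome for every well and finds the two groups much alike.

Each outcome arises from a larva feeding on both its diet and the bacteria added to it. At this density, the cells probably bring enough ready-made nutrients to cover a metabolic defect. Even nondividing bacteria can slowly carry roughly half the larvae to adulthood. Extra plates cannot remove this subsidy, whereas a small inoculum must grow on the fish food.

Repeat the comparison with washed cells at 10³ and 10⁸ CFU/mL together, verifying doses by plating. Use equal food, uninoculated controls and five independent replicates. Should the parent perform unreliably at 10³, use the lowest dose that works. Record adults, stalled larvae and deaths daily for 14 days, and count viable bacteria in water over time and in fourth instars.

Fit the binomial model adult ~ strain * dose + (1 | replicate), with corrected comparisons within doses. A low-dose deficit with normal bacterial counts points to metabolism, and high-dose recovery indicates masking. Reduced counts may instead mean poor growth or colonisation. Confirm by restoring fadE. The mechanism remains inferred, and the threshold dose is unknown.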